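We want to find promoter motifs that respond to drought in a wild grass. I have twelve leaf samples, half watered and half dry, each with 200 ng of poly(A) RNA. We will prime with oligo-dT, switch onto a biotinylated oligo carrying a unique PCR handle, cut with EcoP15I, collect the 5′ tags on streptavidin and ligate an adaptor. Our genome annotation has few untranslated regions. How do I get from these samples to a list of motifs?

Start with the oligo order, because locating promoters takes plenty of real tags. Put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo. A plain primer can yield byproducts containing its own sequence, which consume reads, and the modification suppresses them. Poly(A) ends will now bind the beads, but they lack the unique handle and should not amplify exponentially.

1. Include an EcoP15I site in both oligos, reverse-transcribe with about 1.2 µM of each, and hydrolyze the RNA.
2. Run about three PCR cycles with biotin-TEG on both primers.
3. Digest, capture and ligate, then amplify for about twelve cycles from the adaptor and handle. Gel-purify the tag product.
4. Sequence a pilot from the adaptor. The evidence for suppression is only qualitative, so count unfiltered reads containing the primer in either orientation.

After full sequencing, extend genes to their tag peaks without overlapping same-strand neighbors. Identify drought-induced genes, then test the regions upstream of their main peaks for motif enrichment against unchanged genes of similar expression.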